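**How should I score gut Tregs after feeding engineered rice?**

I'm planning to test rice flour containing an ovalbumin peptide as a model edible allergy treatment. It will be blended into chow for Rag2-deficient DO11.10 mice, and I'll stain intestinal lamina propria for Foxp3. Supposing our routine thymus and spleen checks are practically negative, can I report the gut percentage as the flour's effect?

Your gut reading will combine any existing Tregs with whatever feeding adds. The existing share can be substantial: on chow alone, these mice can top wild-type Foxp3+ percentages among intestinal CD4+ cells, although thymic Tregs are absent and splenic ones rare.

Different labs get different answers, so examine gut and spleen in your own untreated mice, scoring live, receptor-positive CD4+ cells. For the experiment, give controls the same chow blended with ordinary rice flour and sample the identical gut site. Credit the peptide with the rise above that group.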